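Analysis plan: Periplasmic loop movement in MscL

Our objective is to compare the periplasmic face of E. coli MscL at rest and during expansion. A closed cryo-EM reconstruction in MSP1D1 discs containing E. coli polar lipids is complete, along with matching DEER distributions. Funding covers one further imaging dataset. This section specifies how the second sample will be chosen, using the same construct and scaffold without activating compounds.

We will use DSPC as the lead candidate, forming discs at room temperature and extracting detergent at 4 °C, both well beneath its melting temperature of roughly 55 °C. Selecting a thin lipid to match the flattened channel is unreliable in nanodiscs, where DMPC and DOPC retain closed MscL and thicker DSPC promotes expansion. Because the basis of this behavior is uncertain, DEER will precede microscopy. The dataset will be committed only when replicate DSPC samples differ more from the predicted closed distribution than the polar-lipid reference does.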